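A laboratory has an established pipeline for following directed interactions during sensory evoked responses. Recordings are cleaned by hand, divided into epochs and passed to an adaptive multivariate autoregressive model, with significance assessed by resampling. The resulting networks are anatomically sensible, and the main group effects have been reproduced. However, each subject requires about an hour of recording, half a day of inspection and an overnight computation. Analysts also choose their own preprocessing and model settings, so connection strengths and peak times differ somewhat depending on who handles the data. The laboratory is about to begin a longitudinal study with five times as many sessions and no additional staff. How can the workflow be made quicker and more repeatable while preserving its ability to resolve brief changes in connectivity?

Build one automated pipeline with locked settings, and validate it on existing recordings.

- Script channel and epoch rejection, reviewing only flagged sessions, since inspection consumes most staff time.
- Fix the sampling rate, model order and adaptation constant across visits. Consider the self-tuning STOK filter if noise varies substantially.
- Downsample as far as conduction delays allow, retain only necessary regions and parallelise resampling. For group inference, permuting subject-level contrasts avoids repeated refitting.
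- Subsample old sessions to find the fewest trials that preserve strengths and peak times, then shorten recordings, leaving a margin for rejection.

Before freezing the software, confirm that it reproduces the established effects and recovers simulated connections as brief as those of interest, because excessive smoothing can masquerade as better repeatability.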